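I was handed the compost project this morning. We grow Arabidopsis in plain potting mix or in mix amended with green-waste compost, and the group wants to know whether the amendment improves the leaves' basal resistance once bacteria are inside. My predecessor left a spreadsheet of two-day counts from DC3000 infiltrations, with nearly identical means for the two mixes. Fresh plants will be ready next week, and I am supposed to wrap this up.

The natural first move is to repeat the infiltration with more plants. But replication won't recover a difference that the bacterium erases. DC3000 makes coronatine, which dampens salicylic acid defenses even after entry. That is probably why young and mature Arabidopsis leaves can carry equal wild-type loads while a coronatine-deficient mutant multiplies more in the young ones. A compost effect could be hidden likewise.

So I need an existing cor− stock as my main test, with its parent beside it. I'll infiltrate leaves of matched age at OD600 0.0002 in 10 mM MgCl₂, verify equal starting counts, and plate at 48 hours. I'll want eight four-disc pools per mix and strain, on three independent occasions.

For each strain, I'll subtract the compost mean log₁₀ CFU/cm² from the plain-mix mean and attach a confidence interval, then test mix × strain. A positive gap confined to cor− would mean compost adds resistance that wild type defeats.

Even the leaf-age evidence varies among labs, and compost is my extrapolation, so the paired strains must settle it here. For now I can report only equal wild-type growth.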